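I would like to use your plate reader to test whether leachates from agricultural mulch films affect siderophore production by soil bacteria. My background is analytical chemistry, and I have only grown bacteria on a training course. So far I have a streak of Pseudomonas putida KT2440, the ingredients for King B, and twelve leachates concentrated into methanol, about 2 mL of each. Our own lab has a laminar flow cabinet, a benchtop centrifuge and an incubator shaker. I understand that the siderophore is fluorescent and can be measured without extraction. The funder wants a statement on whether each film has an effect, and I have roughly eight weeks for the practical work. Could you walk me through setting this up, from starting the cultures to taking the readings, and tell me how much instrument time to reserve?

Grow the cultures in tubes and use plates only for reading, since poor aeration in wells can suppress the siderophore, pyoverdine, and may hide a leachate's effect even when growth looks normal. Reserve nine one-hour sessions: two pilots, three independent runs, three to confirm negatives and a spare.

1. Working aseptically, grow one colony overnight in 5 mL autoclaved King B at 30 °C and 200 rpm. Use one medium batch and plastic tubes, as stray iron suppresses production.
2. Dilute to OD600 0.02, with 5 mL per loosely capped 50 mL tube.
3. Pilot untreated, 0.5% methanol and 50 µM ferric chloride cultures for 24 hours. Proceed when methanol has little effect and iron nearly abolishes fluorescence.
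4. Test 25 µL of each leachate, neat and diluted tenfold in methanol, in duplicate. Include those controls and a film-free extraction blank, starting each run from a new colony.
5. At 24 hours, measure OD600 on a tenfold dilution and centrifuge 1 mL at 10,000 g for five minutes.
6. Dilute supernatants into the linear range in pH 7.4 buffer, starting at twentyfold. Read 200 µL in black plates at 400 nm excitation and 460 nm emission.
7. Spike leachates into sterile medium and control supernatant to check autofluorescence and quenching.
8. Before reporting no effect, retest negatives at the highest dose allowing normal growth, with methanol controls, using 5 mL in acid-washed 50 mL Erlenmeyer flasks. Tubes may suffice, but flasks generally aerate better.

For each film, report fluorescence per OD relative to methanol controls, with confidence intervals across runs. Give growth separately, name the strain and culture conditions, and state doses as film mass equivalents.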